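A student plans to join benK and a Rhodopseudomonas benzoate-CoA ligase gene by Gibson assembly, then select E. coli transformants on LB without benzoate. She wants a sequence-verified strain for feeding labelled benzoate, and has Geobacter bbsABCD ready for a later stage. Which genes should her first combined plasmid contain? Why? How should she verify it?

1. Which genes belong together? She should assemble benK, the ligase gene and bbsABCD at once, so that the plasmid also encodes benzoyl-CoA-consuming enzymes.

2. Why not begin with two? Although each clones alone, transporter and ligase together give no correct E. coli clones on rich medium, even without added benzoate. The larger construct can be recovered, probably because consumption frees trapped CoA.

3. What should she verify? Toxicity selects for inactive mutants, so she should sequence, assay thioester formation, and check that benzoate slows growth more than without BenK. She should keep clones that satisfy all three checks.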